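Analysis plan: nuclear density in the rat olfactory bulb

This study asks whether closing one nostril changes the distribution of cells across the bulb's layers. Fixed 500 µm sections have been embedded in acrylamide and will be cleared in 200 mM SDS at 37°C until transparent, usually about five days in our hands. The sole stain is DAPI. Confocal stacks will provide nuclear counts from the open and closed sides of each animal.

Clearing endpoint. A five-day treatment would need scrutiny if the counts depended on antibodies. In such sections, immunolabeling tends to be best at one to two days and loses depth by the third, probably as epitopes are damaged. Here the signal comes from a small dye binding DNA, and no protein epitope has to survive. We will therefore clear to transparency as planned.

Measurement. Both sides from each rat will be processed together, washed free of SDS, stained and index-matched. We will verify that nuclei are separable at the center of each stack, segment them in three dimensions, and check the segmentation against manual counts near the surface and at mid-depth. Density will be the count divided by the sampled volume of each layer. Sides will be compared as pairs, with the animal as the unit of analysis.

Amendments. Reports on antibody loss vary among laboratories. Anyone adding an immunostain should first compare its depth profile and brightness after one, two and three days of clearing.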